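Seeing inactive Parkin gather on damaged mitochondria, you might decide that its recruitment needs no catalysis. But a self-pairing GST tag produces that result, probably because each docked molecule brings a partner along.

You might likewise call a light-driven pump dead when it gives no current in frog eggs. A tag on its tail can silence it, possibly by obstruction or poor delivery to the surface. In both cases, the label's effect is credited to the protein.

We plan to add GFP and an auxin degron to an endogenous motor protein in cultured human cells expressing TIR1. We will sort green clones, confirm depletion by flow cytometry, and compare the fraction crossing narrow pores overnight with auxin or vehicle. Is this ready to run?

Not while one modified protein stands in for the native one, because attachments can create or block contacts. Our motor could resemble the pump more than Parkin, with untreated cells already migrating poorly and depletion seeming harmless. In Toxoplasma, a fluorescent degron can erase a motility difference, probably through size, despite good depletion and responses in other assays. Here that is a suspicion to check.

1. Use only a linker, minimal degron and HA.
2. Enrich with a separate drug marker, genotype clones, and blot for HA to verify depletion.
3. Test parent and tagged cells on the same pores, with and without auxin, in three biological replicates.
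4. If tagging alone lowers migration, relocate the tag or use an independent knockdown.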